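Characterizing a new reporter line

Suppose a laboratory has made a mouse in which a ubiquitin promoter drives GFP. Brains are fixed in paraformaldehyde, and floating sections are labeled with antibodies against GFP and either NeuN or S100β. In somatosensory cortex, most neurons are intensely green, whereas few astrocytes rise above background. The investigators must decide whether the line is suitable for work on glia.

Common practice treats the bright neurons as proof that staining worked and blames transgene silencing for the rest. Yet detection can differ between cell types. Aldehydes probably mask GFP epitopes, leaving neurons visible while slender, dimmer astrocytes disappear. Neither negative controls nor penetration checks reveal that loss.

The appropriate test compares adjacent sections with and without heat retrieval. Before blocking, incubate one set for 15 minutes at 80°C in 0.1 M Tris, pH 8.0, plus 50 mM glycine. Cool and rinse it, then immunostain and image both sets identically. Carry wild-type tissue through each treatment to establish thresholds.

For each set, express the GFP-positive, S100β-positive cells as a fraction of all S100β-positive cells. An increase after heating, with wild-type tissue still blank, indicates that routine staining missed expressing astrocytes. Retrieval should then become standard, provided that morphology and markers survive.

The benefit is documented only narrowly, and its size is unknown. Lightly fixed or strongly expressing tissue may show no gain, in which case heating can be dropped.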